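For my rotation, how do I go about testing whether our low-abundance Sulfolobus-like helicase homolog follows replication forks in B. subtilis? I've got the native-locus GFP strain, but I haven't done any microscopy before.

I'd put a red replisome marker into your GFP strain, measure colocalization in live cells, and then ask whether the foci depend on replication. DnaX-mCherry is a good choice. DnaN is brighter, but clamps linger behind forks. Move the marker in by natural transformation, and check that your GFP fusion is full length by western and lacks any phenotype the deletion has.

First, have someone train you on a widefield microscope with a 100x oil objective, practicing on the marker strain. Grow cells at 30°C in S7-50 minimal medium to an OD600 of 0.2 to 0.4, since LB fluoresces and fast growth gives overlapping replication rounds. Put 1 µL on a 1.2% agarose pad made in the same medium, add a No. 1.5 coverslip, and image within about 15 minutes, before oxygen runs low.

Focus in phase contrast to spare your faint signal, then take GFP first, trying 0.5 to 2 seconds, followed by mCherry at 200 to 500 ms. Image the untagged parent and both single-color strains identically to reveal autofluorescence and bleed-through. Also make a strain expressing GFP alone from your gene's promoter and ribosome binding site, since free fluorescent protein can give faint, fork-like spots in E. coli. This varies between labs and may not hold in B. subtilis, so check on your microscope. Expect mostly one or two replisome foci per cell, near midcell or the quarters.

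Collect at least 200 cells from each of three independent cultures, and check that the fusion gives more foci than GFP alone. Using Fiji with MicrobeJ, measure the fraction of GFP foci within about 250 nm of a replisome. Compare that with red positions shuffled between cells of similar length, because two midcell proteins often overlap by chance. Then block initiation, using SirA induction or a temperature-sensitive dnaB allele, and let ongoing rounds finish. If you shift temperature, shift wild-type dnaB cells too, as heat alone can reduce foci. A fork-associated protein's foci should fall to the GFP-only level as DnaX foci disappear.

If you see no foci above that level, try HILO illumination or an mNeonGreen fusion. Replisome subunits of known copy number with the same tag will show how few molecules you can detect. A xylose-inducible copy can also help, though overexpression may mislead. Some helicases visit only stalled forks, so try a short mitomycin C treatment too. If imaging stays marginal, ChIP-qPCR in synchronized cells can test whether binding moves outward from the origin.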